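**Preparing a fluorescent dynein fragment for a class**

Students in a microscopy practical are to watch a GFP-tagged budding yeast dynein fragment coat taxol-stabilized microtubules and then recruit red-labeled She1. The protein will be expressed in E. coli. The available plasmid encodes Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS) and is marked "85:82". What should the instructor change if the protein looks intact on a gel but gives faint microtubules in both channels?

**Replace the insert with Dyn1 3097–3220, grafted onto SRS's own coiled coil.** Join it directly between 23 residues of the outgoing SRS helix and 29 residues of the return helix. Keep the SRS globular body and your GFP tag.

**Cause.** The alignment of dynein's stalk helices, called the register, controls binding. Despite its marking, 3015–3309 has the weak 89:82 register. The 85:82 fragment is 3019–3309, four residues shorter. Expect the existing protein to bind microtubules about ninefold more weakly than the graft. A fresh preparation will have the same register, and adding more protein addresses only part of the trouble, since it recruits less She1 even at equal microtubule coverage. The graft probably does better because it favors the strong-binding conformation, which She1 prefers.

**Remaining steps.**

1. Confirm both new junctions, then express and purify the graft. Write the residue boundaries on the tubes.

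2. For the She1 exercise, treat taxol-stabilized microtubules with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C. This removes the tubulin tails that She1 needs to bind by itself.

3. Check that She1 alone leaves these microtubules dark.

4. Before the class, titrate the old fusion and the graft side by side, holding the She1 concentration fixed.

5. Compare red signals where the microtubule-bound GFP signals match. Equal added concentrations would confuse poor microtubule binding with poor She1 recruitment.

**If the exercise requires the native stalk.** Make 3019–3309 with K3077C and A3250C, and form the disulfide between them, because trimming the four residues gives only part of the improvement. Omit DTT and beta-mercaptoethanol from this protein's buffers, as they break the link. The graft carries no such restriction.

For a routine practical, hand out the graft, and save the old protein for a station demonstrating weak binding.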